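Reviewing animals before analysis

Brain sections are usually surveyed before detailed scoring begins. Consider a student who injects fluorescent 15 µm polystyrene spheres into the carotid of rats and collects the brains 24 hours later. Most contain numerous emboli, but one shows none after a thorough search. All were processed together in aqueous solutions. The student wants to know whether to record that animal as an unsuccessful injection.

Empty sections arise when particles either never arrive or disappear before examination. Disappearance is a real concern with small fibrin clots, which rats can clear within a day. These spheres, however, are polystyrene, which persists, and the other brains show that their fluorescence survived processing. The ordinary interpretation therefore holds, and the injection should be recorded as failed. The student should note the amount of tissue searched, exclude the animal with that reason stated, and score the remaining brains as planned. No earlier sampling or second tracer is needed.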